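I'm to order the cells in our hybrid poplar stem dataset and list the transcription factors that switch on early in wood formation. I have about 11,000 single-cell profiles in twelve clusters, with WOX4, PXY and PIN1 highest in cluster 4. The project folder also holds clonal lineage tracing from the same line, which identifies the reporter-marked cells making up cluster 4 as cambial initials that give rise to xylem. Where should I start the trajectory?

Everything on my list will depend on the root, so what supports cluster 4?

Those three markers can mislead when they are the only grounds for calling a poplar wood cluster early. Such a cluster may be ray parenchyma, and starting there would turn the ray lineage around. Not every lab finds this, which is why a label resting on markers alone needs checking in the material at hand.

My label has lineage tracing behind it. The tracing comes from this line, is tied to the cells in this cluster, and shows that they produce xylem. That establishes their identity independently of WOX4, PXY and PIN1, so the ordinary root is reasonable.

I'll set cluster 4 as the start, compute pseudotime, and fit expression along each branch. Then I'll take the transcription factors that change significantly and sort them by where they first rise. The ones that come on just after cells leave cluster 4 go at the top of the list.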